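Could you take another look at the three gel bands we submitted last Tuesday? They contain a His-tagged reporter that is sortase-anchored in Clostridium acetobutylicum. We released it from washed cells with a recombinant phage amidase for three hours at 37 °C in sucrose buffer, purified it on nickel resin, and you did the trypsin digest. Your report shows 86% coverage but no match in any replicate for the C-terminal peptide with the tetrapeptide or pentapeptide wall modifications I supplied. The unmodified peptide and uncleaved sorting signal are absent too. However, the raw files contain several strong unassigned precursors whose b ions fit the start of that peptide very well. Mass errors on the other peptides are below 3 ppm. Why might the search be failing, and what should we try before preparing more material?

The anchor peptide is most likely there, carrying a wall fragment that wasn't in the search. Those strong precursors with matching b ions are good candidates, so hold off on preparing more material.

My first suspects are trimming and cross-linking. Stems may lack L-Ala and begin at D-Glu, because a presumed amidase may cut one residue further along, or the cells' own hydrolases may trim its products. They can also lose D-Ala or be amidated. An amidase also leaves the links between stems intact, so your reporter can carry two or more stems, whereas we searched for single ones. Next is the search setup: sortase cleavage creates a nontryptic end, which a fully tryptic search of the full-length sequence would miss even with the correct modification. Residual sugars are less likely, unless the enzyme also cuts the glycan.

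The quickest test is to subtract the bare peptide mass, ending at the sorting motif threonine, from each precursor's neutral mass, checking the monoisotopic peak by eye. Assuming the usual diaminopimelate (mDAP) stems, a tripeptide adds 372.164 Da, a tetrapeptide 443.202 and a pentapeptide 514.239. Finding either of the last two points to the setup, including whether the supplied masses allowed for water lost on attachment. Remainders of 815.366 or 886.403, or further steps of 443.202, indicate cross-linked stems. Each missing L-Ala subtracts 71.037, so also look for monomers at 301.127 and dimers at 673.292 or 744.329. Each amidation subtracts 0.984, while a retained disaccharide adds 478.180, less 42.011 per deacetylation.

We should then search again with a reporter entry truncated at that threonine, the observed additions as C-terminal modifications, and two or three missed cleavages. If nothing fits, an open search extending to about 2,000 Da is the next step. To confirm an assignment, we need y ions carrying the added mass, ideally with fragments from within the stems. This matters especially for 372.164, which fits both Ala-Glu-mDAP and Glu-mDAP-Ala. Losses of Glu with Ala retained (129.043) and of C-terminal Ala (89.048) support the latter.

If those spectra are too sparse, we can rerun any remaining digest, targeting these precursors with stepped collision energies. Meanwhile, please send the exact construct sequence and how you calculated your modifications.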